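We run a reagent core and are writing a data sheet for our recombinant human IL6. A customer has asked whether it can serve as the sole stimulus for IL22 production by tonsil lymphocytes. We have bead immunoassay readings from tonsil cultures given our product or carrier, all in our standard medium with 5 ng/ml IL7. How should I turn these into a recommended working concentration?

Readings like yours arise from cells receiving two signals together. IL7 may magnify IL6-induced IL22 yet leave carrier wells blank, so a carrier-corrected dose could fail in your customer's medium. Evidence beyond one mouse line is thin, so check directly.

Rinse the cells thoroughly and repeat the titration, including low doses and a positive control, at 0 and 5 ng/ml IL7. Divide IL22 by viable cell number and subtract the corresponding carrier value. Recommend IL6 as a sole stimulus only if it works without IL7. If withdrawal damages the cells, state that your recommendation applies with IL7 present.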